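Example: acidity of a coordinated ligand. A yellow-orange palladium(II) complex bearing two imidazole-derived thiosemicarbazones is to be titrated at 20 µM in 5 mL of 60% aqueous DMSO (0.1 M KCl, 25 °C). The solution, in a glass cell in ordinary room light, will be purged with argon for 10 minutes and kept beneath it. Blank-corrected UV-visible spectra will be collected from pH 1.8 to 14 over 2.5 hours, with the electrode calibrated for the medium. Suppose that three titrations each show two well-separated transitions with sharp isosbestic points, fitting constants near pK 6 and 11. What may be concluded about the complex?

I first wonder whether the complex stays intact, since chloride, DMSO and hydroxide can all bind palladium. To mimic an acidity constant, substitution would have to convert much of the sample cleanly over a narrow pH interval. Sulfur and nitrogen chelation holds palladium(II) very tightly, so I think that unlikely near pH 6 or 11. Slow decomposition at the extremes would tend to spoil the isosbestic points, and they stay sharp.

I also consider light and oxidation, because the complex absorbs visible light and thiosemicarbazones can isomerize or oxidize. But room light is weak, coordination restrains the ligand and protects its sulfur, and argon removes most oxygen. A reaction progressing over 2.5 hours should produce drift, whereas these spectra give two separate, reproducible transitions that fit pH equilibria. I see no reason to think it matters here.

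My remaining question is which protons are involved. Two ligands offer several sites, and similar, weakly interacting sites can merge into one spectral transition, so the spectra do not fix the sites or necessarily count every proton.

I conclude that the complex has two resolved acid-base transitions, with conditional pKa values near 6 and 11 in 60% DMSO, 0.1 M KCl, at 25 °C. Its middle protonation state predominates between them, most fully around pH 8 to 9. The lower value plausibly belongs to imidazolium and the upper to a ligand NH, although those assignments depend on the binding mode. I would report the constants for this medium, without treating them as aqueous values.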